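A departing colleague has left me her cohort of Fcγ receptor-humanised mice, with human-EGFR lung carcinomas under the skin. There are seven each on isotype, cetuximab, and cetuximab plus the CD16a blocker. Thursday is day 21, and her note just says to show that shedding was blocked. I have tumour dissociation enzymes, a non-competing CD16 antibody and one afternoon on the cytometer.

I could spend Thursday digesting tumours, but their NK cells and macrophages can show reduced CD16a even when the combination works, probably because more than cleavage controls it there. I need blood, where cetuximab strips CD16a from NK cells and the blocker prevents that.

I'll stain it promptly and cold, gate live CD45⁺CD3⁻NK1.1⁺ singlets without using CD16, and plot each mouse's CD16a⁺ percentage. The evidence behind this is thin, so I'll first verify that cetuximab sits below isotype. Then I'll test whether the combination sits above cetuximab.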